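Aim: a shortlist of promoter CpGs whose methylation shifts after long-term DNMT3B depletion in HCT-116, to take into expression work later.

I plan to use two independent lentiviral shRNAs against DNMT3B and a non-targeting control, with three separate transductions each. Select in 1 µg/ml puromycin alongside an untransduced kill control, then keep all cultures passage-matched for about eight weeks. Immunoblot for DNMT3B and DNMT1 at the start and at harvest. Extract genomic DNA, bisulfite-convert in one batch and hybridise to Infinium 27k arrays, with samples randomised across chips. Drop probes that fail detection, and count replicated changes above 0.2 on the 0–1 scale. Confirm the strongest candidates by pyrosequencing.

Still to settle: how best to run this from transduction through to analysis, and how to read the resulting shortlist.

The 27k array covers only about 0.1% of genomic CpGs, so it will miss most gene-body, enhancer and repeat changes. That would matter for a genome-wide claim, but its probes sit at roughly 14,000 promoters, which is where I want candidates. Unmeasured sites do not weaken a change measured there, so the platform suits the aim.

I will transduce at similar, low multiplicity, select until the kill control is dead, and keep the nine pools separate. Splitting on a shared schedule with generous cell numbers will limit drift, and I will record doublings because dilution of methylation depends on division. The immunoblots should confirm that DNMT3B stays down and DNMT1 is preserved through harvest.

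After single-batch conversion and randomised hybridisation, I will check conversion controls, drop failed probes, normalise and inspect replicate clustering. Each hairpin will be compared with the control, using transductions as replicates. Hits must shift by more than 0.2 in the same direction with both hairpins, consistently across replicates. I will rank them by effect size and false discovery rate, then pyrosequence the strongest along with neighbouring CpGs.

The plan can go ahead as designed. The shortlist will identify assayed promoter CpGs that respond, directly or indirectly, to sustained DNMT3B depletion. Confirmed losses at initially methylated promoters go first into expression work.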